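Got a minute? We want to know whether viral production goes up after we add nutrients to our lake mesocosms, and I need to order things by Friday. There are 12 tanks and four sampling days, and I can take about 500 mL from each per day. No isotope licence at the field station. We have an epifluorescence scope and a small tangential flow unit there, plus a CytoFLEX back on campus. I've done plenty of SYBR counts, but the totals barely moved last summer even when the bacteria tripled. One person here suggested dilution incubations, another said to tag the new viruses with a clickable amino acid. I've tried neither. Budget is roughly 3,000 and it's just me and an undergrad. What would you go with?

I'd go with dilution incubations. They use your SYBR skills and measure production even when losses keep totals flat. Click labeling needs too much optimizing for this season.

Per tank, make virus-free water from 250 mL with a 30 kDa cartridge. Concentrate the remaining water's bacteria to 25 mL over 0.2 µm, then top up with the virus-free water. Incubate duplicate 50 mL tubes in darkness at lake temperature, sampling at 0, 3, 6 and 9 hours. Fix in 0.5% glutaraldehyde, flash freeze and count on the CytoFLEX. Compare slopes, corrected for bacterial recovery.

Order both cartridges, SYBR, glutaraldehyde, tubes and 500 cryovials, and borrow a dry shipper. Time a practice run, since filtration is the bottleneck. If it's slow, do all 12 tanks on just two dates.

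If you try tagging later, a six-hour click under argon with just 0.1 µM AF647 picolyl azide can lift dim virions above cytometer background. That's unproven in lakes, so compare it with 30 minutes, using untagged controls for both.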